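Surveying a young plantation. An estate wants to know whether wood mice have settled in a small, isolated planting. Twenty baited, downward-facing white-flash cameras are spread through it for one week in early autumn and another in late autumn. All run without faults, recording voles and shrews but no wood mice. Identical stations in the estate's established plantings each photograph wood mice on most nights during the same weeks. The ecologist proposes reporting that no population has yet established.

Camera records arise when an animal lives nearby, comes to the station and triggers an identifiable picture. A blank can reflect failure at any of these stages. Pictures of other species confirm that the equipment works, but cannot show that the target will approach it. Julia Creek dunnarts, for example, may be detected by such cameras only about a tenth as often as by box traps, even while smaller mammals appear readily.

On this estate, identical stations routinely photograph wood mice in occupied plantings during the same weeks. The target evidently comes to this setup, so the ordinary reading holds and the analysis proceeds as usual.

1. Total the working effort. Twenty cameras running for fourteen nights give n = 280 camera-nights.

2. Take the nightly detection probability p from the established plantings. Because visits are frequent, use the proportion of working camera-nights with at least one wood mouse. Detection on most nights puts p above 0.5.

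3. Calculate the chance of at least one record if mice were similarly established in the new planting, using P = 1 − (1 − p)^n. Here it is effectively 100%.

4. Repeat with the lower confidence limit on p, and allow for a sparser population. Even p = 0.02 gives P above 99%. The formula assumes constant, independent detection and is optimistic for patchy populations, although covering the whole planting in two sessions reduces that risk.

5. Report the effort, the source of p and the resulting P alongside the non-detection.

Camera performance is mixed across research groups and species, so readers working elsewhere should check their own setup against records from occupied ground. This ecologist already has those records. No additional live trapping is needed, and the report can state that an established wood mouse population is very unlikely.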